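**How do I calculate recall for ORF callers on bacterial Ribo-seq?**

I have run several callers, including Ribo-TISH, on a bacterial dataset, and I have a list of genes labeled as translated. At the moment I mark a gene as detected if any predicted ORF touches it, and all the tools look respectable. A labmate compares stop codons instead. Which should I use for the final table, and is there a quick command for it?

**Accepted answer**

Both tallies would treat a sliver of a gene as the whole thing. Some callers built for eukaryotes, Ribo-TISH in particular, tend to output short ORFs buried within bacterial genes. For such a tool, counting any contact can make recall look around ten times too good. Your labmate's rule has the same blind spot, because an in-frame sliver necessarily uses the gene's stop.

Ask for reciprocal overlap between coding regions instead:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b tool.bed | wc -l`

This counts each gene once if it shares a strand with a prediction and their overlap makes up at least 70% of each. Recall is that number divided by your total of translated genes.

Give your table three columns, using `-f 0.01`, `-f 0.7` and `-f 0.9`. Treat the middle one as the headline, although 70% is not a proven optimum. Tools that predict full-length ORFs should change little across the columns. Where recall tumbles, view the loose-only matches in a browser to distinguish fragments from overlapping neighbors. If you need the correct frame, demand the same stop on top of the overlap.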